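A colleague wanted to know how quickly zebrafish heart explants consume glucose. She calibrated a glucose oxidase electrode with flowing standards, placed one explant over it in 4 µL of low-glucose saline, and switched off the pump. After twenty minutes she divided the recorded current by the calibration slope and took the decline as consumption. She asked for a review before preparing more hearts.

The conversion needs a control first. This electrode detects hydrogen peroxide made by its enzyme. In still saline, peroxide can linger and hold the current up, making an active heart look idle.

Some rigs are barely affected, so she should repeat her conditions with an enzyme-free, hydrogel-coated electrode in every drop and include drops without hearts. Her conversion is reasonable if the enzyme-free signal stays comparatively small and the blanks read correctly after allowing for evaporation.

Otherwise, she should record for hours, calibrating before and afterward, and follow the volume V from drop height. Multiplying background-subtracted current by V/V0, where V0 is the starting volume, gives y. She should fit y = a·exp(−kP·t) + c·exp(−kt), identifying the clearance constant kP from a stopped-flow recording of peroxide alone.

The heart's rate constant is approximately k − S/(F·V0) for a thin coating, with S the calibration slope and F Faraday's constant. This assumes good mixing and first-order uptake. The model has little validation, so she should also assay glucose in recovered drops.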